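Can an effective treatment fail the test meant to screen it? A drug that slowly releases carbon monoxide can benefit mice while the gas in the target organ seems unchanged. The assay includes the body's own plentiful, fluctuating supply, which probably masks the drug's contribution. Screening on a lumped measurement can thus eliminate the very thing being sought.

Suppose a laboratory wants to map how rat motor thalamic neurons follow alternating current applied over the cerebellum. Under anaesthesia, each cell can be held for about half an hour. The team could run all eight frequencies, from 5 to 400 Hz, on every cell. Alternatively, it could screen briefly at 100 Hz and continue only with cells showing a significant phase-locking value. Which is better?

The second route stakes an irreversible decision on one aggregate, an average of where in the cycle the spikes fall. Aggregates lose signals when some components drown out or counteract others. The locking value stands where the gas assay stood, and neurons are rejected instead of doses.

What the analogy cannot tell us is that these neurons often fire in two clusters 180° apart, especially at the most effective frequencies, including 100 Hz. Balanced clusters score almost zero, and even a two-to-one split cuts the score to a third. The screen would abandon some of the best responders.

Take the first route, and change the scoring too. Unlike the drug's small addition, this signal is large and recoverable from the same data. Inspect a phase histogram for each cell at each frequency, because cells switch between one cluster and two. Calculate locking on the original phases and again after multiplying them by two, which brings opposite clusters together. Accept a response when the larger value clears a conservative 4.2 divided by the square root of the spike count, and plot both tuning curves.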